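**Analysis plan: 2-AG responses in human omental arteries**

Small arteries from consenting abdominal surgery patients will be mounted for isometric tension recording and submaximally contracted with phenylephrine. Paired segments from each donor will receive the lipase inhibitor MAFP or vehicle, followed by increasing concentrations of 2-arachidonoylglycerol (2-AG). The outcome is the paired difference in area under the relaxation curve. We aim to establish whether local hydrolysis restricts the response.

Conventionally, micromolar MAFP would be used to ensure inhibition, but any relaxation it caused itself would inflate our outcome. We will therefore apply 30 nM for 40 minutes before 2-AG, letting covalent inhibition accumulate. This enhances 2-AG responses in rat mesenteric arteries, where higher concentrations reportedly reduce tone. Because that limit is poorly documented and may differ in humans, we will first compare MAFP alone against vehicle in contracted segments over the full recording period. If MAFP reduces tension, we will lower its concentration and retest. Only concentrations that preserve tone will enter the analysis.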